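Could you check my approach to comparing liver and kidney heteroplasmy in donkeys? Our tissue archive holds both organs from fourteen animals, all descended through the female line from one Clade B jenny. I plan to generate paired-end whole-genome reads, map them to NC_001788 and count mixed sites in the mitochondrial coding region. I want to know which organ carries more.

Mapping everything to the standard reference goes wrong when some donkeys belong to the other deep mitochondrial clade. Their reads give far more mixed sites than they would on a reference from their own clade, creating a false lineage difference. Your animals, however, all inherited their mitochondria from a Clade B jenny, and NC_001788 is a Clade B sequence. Every sample already has a matched reference, so your approach is right.

Align all 28 libraries with BWA-MEM under the same settings. Remove duplicates and reads that fail quality checks, and retain properly paired primary alignments with mapping quality above 30. Obtain base counts in ANGSD, requiring base quality of at least 20 and depth of at least 5. For each library, count the coding-region positions with a minor-base frequency of 0.15 or more.

The two organs come from the same individuals, so subtract each animal's kidney count from its liver count. Go ahead with NC_001788 for every sample, and analyze the fourteen differences with a paired test.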